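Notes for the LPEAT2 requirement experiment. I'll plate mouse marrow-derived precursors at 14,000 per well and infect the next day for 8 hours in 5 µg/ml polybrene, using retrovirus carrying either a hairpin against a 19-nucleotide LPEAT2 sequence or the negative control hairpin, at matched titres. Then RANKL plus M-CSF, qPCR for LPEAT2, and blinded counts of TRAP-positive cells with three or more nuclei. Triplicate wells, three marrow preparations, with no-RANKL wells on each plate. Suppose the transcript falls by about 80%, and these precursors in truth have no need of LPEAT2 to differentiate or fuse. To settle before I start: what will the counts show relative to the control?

If these cells have no need of LPEAT2, losing 80% of its transcript does nothing to the count, so I am looking for anything else that differs between the two sets of wells. Polybrene, the eight-hour infection and viral exposure can all stress precursors, and fusion is sensitive to cell density. But both sets come from the same marrow, at the same plating density and matched titres, so those costs should cancel. The same goes broadly for the burden of expressing a hairpin, which the control also carries.

What does not automatically cancel is the sequence. My hairpin has its own seed and can partly repress unrelated transcripts, while the control hairpin affects a different set. Neither the LPEAT2 qPCR nor repetition in three marrow preparations would reveal that. To shift my counts appreciably, though, those unintended targets would have to include something limiting for survival, RANK signalling or fusion, and be repressed enough to matter. That happens with some hairpins, but most seed effects are modest, and I have nothing here pointing to a troublesome sequence. A 19-nucleotide stem delivered by retrovirus is also unlikely to provoke a strong sequence-specific interferon response, which would otherwise suppress osteoclast formation. I would treat an off-target effect as a minority possibility rather than my prediction.

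So I expect about the same number of TRAP-positive cells with three or more nuclei as in the control, within the usual variation between wells and preparations, and essentially none without RANKL. That result would show that an 80% reduction in transcript is tolerated, although by itself it could not exclude a role for the remaining enzyme. If I did see a clear drop, I would want a second independent hairpin or rescue with a resistant cDNA before attributing it to LPEAT2.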